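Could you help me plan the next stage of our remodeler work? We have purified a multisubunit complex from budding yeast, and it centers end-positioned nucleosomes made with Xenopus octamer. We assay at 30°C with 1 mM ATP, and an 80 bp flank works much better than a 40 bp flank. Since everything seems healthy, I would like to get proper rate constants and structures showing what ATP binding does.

Your most valuable next step is to make yeast nucleosomes. A remodeler can sense flank length normally on frog histones while sliding tens of times too slowly and showing no structural response to nucleotide. This is known for INO80, so check it for your complex.

1. Assemble yeast and frog octamers on identical DNA. Yeast H4 is difficult to produce, so test yeast H2A, H2B and H3 with frog H4 against a small, fully yeast batch before scaling up.
2. Compare sliding using 10 nM nucleosomes and saturating enzyme, around 40 nM. Yeast substrates may finish within seconds, so move all reactions to 10°C or about 80 µM ATP.
3. Obtain the rate constant k from y = p + (y0 − p)exp(−kt), where the remodeled fraction y rises from y0 to plateau p.
4. If rates differ, exchange histones separately and see whether their fold effects multiply to the total.
5. Image the matched substrate with and without ADP/BeFx. Retain good particles with missing module density, since they may be the activated ones.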